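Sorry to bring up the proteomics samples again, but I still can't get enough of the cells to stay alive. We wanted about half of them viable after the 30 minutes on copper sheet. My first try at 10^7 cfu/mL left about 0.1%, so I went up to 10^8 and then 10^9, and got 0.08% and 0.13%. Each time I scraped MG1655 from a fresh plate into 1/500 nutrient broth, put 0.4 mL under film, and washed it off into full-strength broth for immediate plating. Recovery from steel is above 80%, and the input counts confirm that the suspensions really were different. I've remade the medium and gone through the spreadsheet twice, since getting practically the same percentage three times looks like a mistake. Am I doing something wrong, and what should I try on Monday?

Your results look right, and the thing to change is exposure time. Under film, copper sheet tends to kill a similar fraction of E. coli in a given time, so adding more gives you more survivors but the same percentage. That doesn't hold in every setup and needs checking, but your three densities have done that, and your steel recovery is good.

Three logs in 30 minutes puts 50% survival at about 3 minutes if the rate is constant, though an initial lag could make it later. On Monday, use 10^9 cfu/mL and sample separate coupons in duplicate at 0, 1, 2, 3, 5, 10 and 15 minutes. Stagger the starts, wash off as usual and plate several dilutions. Then repeat the best time in triplicate, since 50% is only a twofold change.

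A few minutes may capture protein damage, but leaves little time for new protein synthesis. If you want the expression response, follow the short exposure with 20 to 30 minutes of recovery in broth, treating steel controls identically. If the full 30 minutes of contact matters, try suspending cells in 1/50, 1/10 and full-strength broth, which binds copper and slows killing. Brass or cupronickel is the fallback, although each adds another metal.

Each coupon carries 4 × 10^8 cells, or some tens of micrograms of protein, so ask your facility whether to pool coupons. That extract will include protein from the dead half too. If you switch to liquid cultures to scale up, redo the time course, since broth-grown cells can be harder to kill than plate-grown ones.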